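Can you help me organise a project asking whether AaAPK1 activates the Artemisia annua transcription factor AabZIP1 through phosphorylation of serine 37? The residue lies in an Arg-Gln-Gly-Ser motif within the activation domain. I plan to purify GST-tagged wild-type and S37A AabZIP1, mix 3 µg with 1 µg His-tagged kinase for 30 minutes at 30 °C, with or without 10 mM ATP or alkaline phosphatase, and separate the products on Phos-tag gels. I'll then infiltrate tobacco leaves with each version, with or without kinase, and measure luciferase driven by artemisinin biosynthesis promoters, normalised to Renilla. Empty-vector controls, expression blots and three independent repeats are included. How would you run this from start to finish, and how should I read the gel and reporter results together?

Phos-tag binds phosphate groups and slows phosphorylated proteins, so a shift that needs kinase and ATP and disappears with phosphatase indicates phosphorylation. Arg-X-X-Ser is a typical target of SnRK2-type kinases, making serine 37 a good candidate. The reporter then tests whether that residue matters for activity.

Purify both substrates in parallel and exchange them into buffer free of phosphate and EDTA. Run your reactions with magnesium in excess of ATP, roughly 15 mM, including lanes without kinase. Soak the gel in EDTA before transfer and detect with anti-GST. Then infiltrate all reporter combinations at equal total Agrobacterium density, distribute them across matched leaves, and measure after two to three days. Compare the kinase-induced change in luciferase/Renilla for each version across the three repeats.

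Could the alanine simply cripple the activation domain? Your samples without kinase address this. If S37A accumulates normally and still activates above empty vector, it remains functional. Somewhat lower basal activity would be unsurprising, because tobacco kinases may also phosphorylate the wild type.

If the wild type shifts and gains reporter activity with AaAPK1, while S37A loses both responses at comparable expression, conclude that AaAPK1 activates AabZIP1 through serine 37. A residual shift with loss of stimulation means that other sites are phosphorylated but serine 37 is the functionally important one. Loss of the shift with stimulation intact means that activation occurs by another route.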